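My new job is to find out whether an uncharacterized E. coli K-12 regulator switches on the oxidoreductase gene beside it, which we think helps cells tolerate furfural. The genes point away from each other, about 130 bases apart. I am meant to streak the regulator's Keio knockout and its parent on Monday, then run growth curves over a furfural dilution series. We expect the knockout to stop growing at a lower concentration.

If I wrote "more sensitive, therefore regulated" next Friday, I could be crediting the regulator for a hole in the oxidoreductase gene. With so little space between them, a deletion could take out the neighbor's promoter and start codon, very likely killing its function. More plates would only repeat the same ambiguity.

This collection has a precedent. In JW5849, the yqhC deletion removes the beginning of yqhD and, going by the primers, all the DNA between them. YqhC really does regulate yqhD, but that strain cannot demonstrate it. I can't infer from one locus whether mine is affected, so I need to look.

First I'll align the construction primers' homology arms to the parent genome. If I can't get the primer records, I'll sequence both cassette junctions. Then I'll go through the replaced DNA on both strands, marking any neighboring coding sequence, promoter, ribosome binding site or regulator binding site. If the neighbors are untouched, the planned curves are fine with a cassette control added.

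An overlap means I record the strain's phenotype as a combined disruption. Flipping out the cassette would be no help, since the missing DNA stays missing. I'd make a deletion confined to the regulator's reading frame, keep all 130 intergenic bases, and sequence the junctions. I don't know where the control elements end, so two versions seem a reasonable option, one starting just past the start codon and one deeper inside.

The plate would then hold the new deletions, the Keio strain, the parent and an oxidoreductase knockout. I'd add an unrelated knockout with the same cassette for marker effects, plus knockouts of any co-regulated genes to see what they contribute.

Last, I'd put back just the regulator on a plasmid. That should rescue a clean deletion, though it can't repair a truncated neighbor.

I'll do the alignment today, and the furfural plates will wait for it.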